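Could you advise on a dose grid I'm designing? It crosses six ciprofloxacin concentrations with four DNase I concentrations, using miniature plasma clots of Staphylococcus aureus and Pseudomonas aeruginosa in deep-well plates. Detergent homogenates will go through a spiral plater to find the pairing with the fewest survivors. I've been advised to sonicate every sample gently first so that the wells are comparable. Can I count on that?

Not until you have checked it on your samples. Mild sonication can break up clumps, but here it is only a first remedy to try. You do need to plan for DNase I raising S. aureus counts in these clots. The likely reason is that cells which would have shared one colony get separated, and a spiral plater cannot correct for that.

1. Include zero doses on both axes, giving untreated, enzyme-only and antibiotic-only wells. Don't subtract the enzyme-only rise, which could include growth.
2. Total each species per clot, including cells in the fluid and rinses, with the ciprofloxacin washed away.
3. Expose halves of a washed, enzyme-free homogenate to DNase I or buffer, allowing no time for growth. Compare them by microscopy and plating.

If both are nearly free of clumps and count alike, skip sonication and regard increases as probably real. If clumps remain, disperse harder. If digestion shrinks clumps and adds colonies, try sonicating washed samples from every well. Adopt a setting only if it evens out clump sizes across the grid without lowering the count of an already dispersed suspension.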